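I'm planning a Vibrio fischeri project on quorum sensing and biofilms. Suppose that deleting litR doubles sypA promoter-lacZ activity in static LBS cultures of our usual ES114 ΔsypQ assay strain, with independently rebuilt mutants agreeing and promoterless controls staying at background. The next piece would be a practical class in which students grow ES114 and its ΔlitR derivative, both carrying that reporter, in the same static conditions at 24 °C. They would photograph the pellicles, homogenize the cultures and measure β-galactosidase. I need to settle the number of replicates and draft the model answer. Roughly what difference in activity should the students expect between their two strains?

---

The tempting answer is twofold. Rebuilt mutants make a stray mutation unlikely, and the promoterless controls argue against background activity. But both checks were made without sypQ, whereas the students' strains will have it. SypQ is a glycosyltransferase needed for Syp polysaccharide production, so the class restores a pathway that your assay strain cannot complete.

Could the doubling depend on that defect? Interrupting polysaccharide assembly can strand lipid-linked intermediates and disturb the envelope, and syp transcription is controlled through membrane sensor kinases. The deletion therefore need not be neutral for the reporter, and losing LitR might raise transcription mainly in that sensitized background.

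A real effect could also disappear in the class cultures. With synthesis intact, the ΔlitR strain should put more cells into a cohesive pellicle, changing their oxygen supply, growth and signalling. Homogenizing improves sampling, but cannot undo those differences, and remaining clumps distort the optical density used for normalization. Nor would a stronger pellicle guarantee higher sypA activity, since LitR regulates other functions that can affect biofilms.

My best estimate is that students will see little difference in activity, nearer equal than doubled, even if the ΔlitR pellicle is visibly stronger. I hold that estimate only moderately, but I am confident that your twofold figure is an unsafe basis for the model answer.

Before writing it, run ES114 and ΔlitR, each with and without sypQ, using the exact class protocol and about six independent cultures per strain. Set class replication from the difference and scatter in the sypQ-intact pair. For now, draft the answer to say that losing LitR can strengthen the pellicle without a clear rise in sypA reporter activity.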